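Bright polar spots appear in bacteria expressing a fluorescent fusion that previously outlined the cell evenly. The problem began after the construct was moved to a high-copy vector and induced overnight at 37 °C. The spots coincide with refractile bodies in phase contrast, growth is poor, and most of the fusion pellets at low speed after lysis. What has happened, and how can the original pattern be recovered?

The fusion has almost certainly formed inclusion bodies. Overexpression has outrun folding, and the nucleoid pushes the aggregates to the poles. To recover the even outline:

1. Return to the original vector, or another low-copy one, using fresh transformants because toxic constructs select for mutants.
2. Induce at an OD600 of about 0.3 for one to two hours at 25 to 30 °C, trying tenfold and hundredfold less inducer.
3. If you must keep the high-copy vector, suppress leaky lac or arabinose promoters with 0.2% glucose in the starter, wash it out, and induce at 18 to 20 °C.

Choose the lowest expression that gives a clear outline without refractile bodies. If spots persist, sequence the construct and check that the fluorescent protein is monomeric.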